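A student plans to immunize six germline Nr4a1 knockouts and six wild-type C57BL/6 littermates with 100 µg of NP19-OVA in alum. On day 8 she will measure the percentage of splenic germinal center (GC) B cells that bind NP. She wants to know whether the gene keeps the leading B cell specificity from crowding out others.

**Why would her plan miss the phenotype?**

With about 19 NP groups per ovalbumin (OVA), fewer than about 2% of GC B cells bind OVA even in wild-type mice. NP-specific cells have almost no OVA-specific rivals left to displace, and the knockout looks normal.

**What should she do differently?**

She should lower the hapten density so that both specificities are well represented. NP9-OVA favors NP but leaves a sizeable OVA minority, while NP3-OVA favors OVA. Keeping her dose, alum and harvest day, she should give each conjugate to separate groups of both genotypes. She should then stain with NP-PE and fresh OVA tetramers and record both frequencies, their ratio and GC size for every mouse.

**How should she interpret the ratios?**

Germline Nr4a1 loss exaggerates whichever specificity leads, raising the NP-to-OVA ratio with NP9 and lowering it with NP3. If her mice show those opposite shifts, she should conclude that the gene restrains dominance. If both shifts favor one specificity, she should count naive precursors first.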